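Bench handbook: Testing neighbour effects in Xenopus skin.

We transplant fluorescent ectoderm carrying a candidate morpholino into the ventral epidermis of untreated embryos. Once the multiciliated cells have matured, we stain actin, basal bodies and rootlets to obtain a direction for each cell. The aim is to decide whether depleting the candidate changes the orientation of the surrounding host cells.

Grade each transplant's integration in three dimensions before reading ciliary direction. In Clytia, poorly integrated grafts can reorient distant cells by themselves. The evidence is limited and may not transfer to frogs, so check your own controls.

1. Prepare ample control transplants differing only in the knockdown, because a handful can miss a sporadic healing defect.
2. Collect deep actin stacks without squeezing the embryos, because compression and flat projections conceal raised tissue.
3. View actin alone, so that polarity cannot bias you. Flag protrusions, radial rosettes and smooth borders encircled by elongated cells, judged against unoperated skin.
4. Infer gene function only from flush, unflagged transplants. Pooling all survivors could credit the gene with an effect of surgery.
5. Report flagged transplants separately for each treatment, since the morpholino may hinder healing. Reorientation around flagged controls points to an artefact.
6. Compare circular means on every side, with embryos as replicates. Reversal on one side could be part of a radial pattern.
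7. Confirm effects in flat mosaics made by targeted blastomere injection, which avoids grafting.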